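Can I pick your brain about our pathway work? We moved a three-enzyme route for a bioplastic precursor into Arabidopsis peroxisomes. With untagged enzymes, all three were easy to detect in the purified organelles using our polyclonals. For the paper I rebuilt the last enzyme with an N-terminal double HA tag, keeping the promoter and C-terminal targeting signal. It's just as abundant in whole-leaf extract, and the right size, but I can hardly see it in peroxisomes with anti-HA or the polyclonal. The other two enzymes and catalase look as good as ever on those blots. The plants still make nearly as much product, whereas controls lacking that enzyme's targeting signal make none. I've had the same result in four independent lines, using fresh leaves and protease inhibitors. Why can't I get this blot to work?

Your blot is probably working, and the tag has left little enzyme in the peroxisomes. Both antibodies agree, which argues against tag clipping, and the other proteins vouch for the prep. Targeting-dependent product shows that enzyme gets in, and a small pool could sustain nearly full output if this step isn't limiting.

1. I'd first suspect loss after import. HA-tagged proteins can enter plant peroxisomes yet barely accumulate, while staying abundant in total extract. Degradation or export may be responsible, but the mechanism and how widely it applies are uncertain.
2. An N-terminal tag can also reduce import by altering folding or assembly and obscuring a C-terminal signal.
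3. The enzyme could leak out or degrade during isolation. A faster, gentler prep should improve recovery.
4. The tagged form could aggregate and sediment elsewhere.

Load much more peroxisomal protein for the enzyme than for catalase, choosing the amount with a loading series, and report both. Protease protection, with and without Triton, can confirm a small imported pool.

To trace the rest, fractionate tagged and untagged plants side by side, keeping the homogenate, first pellet, supernatant and peroxisomes. Blot equal proportions with the polyclonal, plus catalase and a cytosolic marker. Excess enzyme in the supernatant suggests poor import, export or leakage, signal in the first pellet suggests aggregation, and a shortfall overall suggests degradation during the prep. Anti-HA immunofluorescence on fixed leaf cells will separate leakage from the other two supernatant explanations.

For the paper, I'd use the untagged lines and polyclonals, which already show the localisation you need. If you need a tag, try a single HA with a flexible linker, or a different small tag, leaving the C-terminus free.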